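A hearing researcher would reasonably expect a gene under the neuronal synapsin promoter to stay in neurons. Delivered to the newborn gerbil cochlea, it can also appear in most inner hair cells, possibly owing to dose, while thin sections contain too few of them to make this obvious. Specificity can lapse in a new setting, and scant sampling conceals the lapse.

Exercise

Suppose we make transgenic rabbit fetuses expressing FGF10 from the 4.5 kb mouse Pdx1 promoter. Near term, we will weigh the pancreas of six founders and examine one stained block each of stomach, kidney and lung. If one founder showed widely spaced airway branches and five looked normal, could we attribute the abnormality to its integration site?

Solution

A promoter is being trusted in a new host, with only a fragment of each outside organ inspected. Unrecognised expressing cells will then seem rare or absent even when they recur. The lung block is our thin cochlear section, and the five normal results may include misses. We could dismiss a reproducible effect as an accident.

The cargo adds a further reason for doubt. In mice, Pdx1-driven FGF10 can make faint, temporary lung expression endure, probably by preserving the progenitors involved. About half of founders have malformed lungs, sometimes in one lobe only. Rabbits may differ, so treat lung as a suspected site. Section every lobe of every founder, look for transgene RNA at several levels against nontransgenic littermates, and recount. Recurrence in independent founders would implicate the construct.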